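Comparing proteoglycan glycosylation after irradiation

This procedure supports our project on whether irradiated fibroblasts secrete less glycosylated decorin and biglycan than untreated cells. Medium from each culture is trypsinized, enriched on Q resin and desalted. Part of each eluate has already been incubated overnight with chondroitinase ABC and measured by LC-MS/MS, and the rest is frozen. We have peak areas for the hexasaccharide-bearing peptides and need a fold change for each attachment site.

Do not calculate ratios from those areas yet. Q resin concentrates nucleic acids, which can inhibit chondroitinase until octasaccharide remnants outnumber hexasaccharides. If irradiated cultures shed more DNA, poorer trimming could look like lost glycosylation.

1. Search the files again with serine additions of 993.2809 + 379.1115n + 79.9568s Da, where n is zero to four extra disaccharides and s is the sulfate count. Allow 291.0954 Da for sialic acid, then retain the forms supported by inspected spectra. This recovers signal that the first search could not see.

2. Give the frozen eluates benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. This is the essential correction, because overnight incubation does not reliably overcome the inhibition. Reserve a portion from each condition without nuclease.

3. If the earlier runs contain abundant nonsulfated oligosaccharides, match their fragments against hyaluronan and chondroitin standards. Hyaluronan may compete for the lyase, although support for this is weaker. If it is present, add 300 mU of Streptomyces hyaluronidase per 20 µg of glycosaminoglycan hourly for four hours, then leave overnight. Chondroitin is spared.

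4. Inactivate by heating and wash by ultrafiltration, so the fragments are gone before you add chondroitinase ABC.

5. Total each remnant size across charges, adducts and sulfate losses, with and without nuclease. Hexasaccharides should clearly dominate after cleanup. The effect has little direct testing in tryptic samples, so this control establishes its size in ours.

6. Extract m/z 458.06 in negative mode, distinguishing singly charged monosulfated disaccharides from doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides are under about 1% of released products and nothing longer remains.

7. Calculate fold changes only when both conditions pass, so that the ratios do not merely reflect unequal digestion.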